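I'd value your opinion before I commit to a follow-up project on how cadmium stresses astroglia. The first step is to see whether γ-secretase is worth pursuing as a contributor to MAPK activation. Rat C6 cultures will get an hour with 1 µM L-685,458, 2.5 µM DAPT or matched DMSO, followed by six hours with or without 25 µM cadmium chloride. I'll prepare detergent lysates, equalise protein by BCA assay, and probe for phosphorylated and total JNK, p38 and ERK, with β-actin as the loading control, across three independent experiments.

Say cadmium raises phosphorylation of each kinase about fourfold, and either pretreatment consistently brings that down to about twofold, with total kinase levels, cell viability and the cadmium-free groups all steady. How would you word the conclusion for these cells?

The telling detail is that your two inhibitors are chemically distinct: L-685,458 is a transition-state analogue, whereas DAPT belongs to a different class. Either alone might lower phosphorylation through an off-target action, but to explain your result both would need side effects of similar size on the same three kinases. That is unlikely at these conventional concentrations. The steady cadmium-free groups, total kinase levels and viability also argue against general suppression of signalling or toxicity, so their shared target is much the best explanation.

I would write: "In rat C6 cells, pretreatment with either of two structurally distinct γ-secretase inhibitors reduced cadmium-induced phosphorylation of JNK, p38 and ERK from about fourfold to about twofold over control, without altering basal phosphorylation, total kinase levels or viability. These results indicate that γ-secretase activity contributes to cadmium-induced MAPK activation in these cells."

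"Contributes" is the right verb, since roughly two thirds of the rise above baseline disappears and a third remains. That result would justify pursuing γ-secretase in your follow-up project.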